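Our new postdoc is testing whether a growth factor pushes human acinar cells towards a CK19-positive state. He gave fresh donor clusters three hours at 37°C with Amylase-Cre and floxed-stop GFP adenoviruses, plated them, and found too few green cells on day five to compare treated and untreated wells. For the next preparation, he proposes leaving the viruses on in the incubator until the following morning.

He is right to lengthen the exposure, but he should do it in the refrigerator. In the incubator, acinar cells lose Amylase promoter activity just when it is needed to make Cre. Chilling postpones that loss without preventing transduction. He should give fresh clusters both viruses, each at a multiplicity of 100, in serum-free medium overnight at 4°C, then wash, plate with serum at 37°C, and read GFP about five days later. Because the supporting evidence is modest, his proposed warm night makes a useful same-donor control.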